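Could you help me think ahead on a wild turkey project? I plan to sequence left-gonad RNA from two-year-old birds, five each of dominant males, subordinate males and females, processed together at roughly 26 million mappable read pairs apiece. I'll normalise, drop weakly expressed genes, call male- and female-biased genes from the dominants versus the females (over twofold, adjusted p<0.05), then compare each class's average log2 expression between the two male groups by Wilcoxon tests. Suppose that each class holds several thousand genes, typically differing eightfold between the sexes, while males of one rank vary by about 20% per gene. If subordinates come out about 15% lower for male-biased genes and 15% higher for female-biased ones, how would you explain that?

The dominants help define the gene classes, so regression toward the mean could make subordinates look intermediate. However, 20% variation across five birds gives a standard error of roughly 9%, while typical genes differ eightfold, far beyond your twofold cutoff. Noise only decides membership for the few borderline genes, so it cannot plausibly shift thousands by 15% on average.

I would read this as subordinate gonads being modestly demasculinised and feminised in expression. The shift is about 0.2 log2 units against a sex difference of 3, so they remain clearly male. Opposite shifts also argue against a simple normalisation offset. Hormonal state or cell composition could underlie this association with rank.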